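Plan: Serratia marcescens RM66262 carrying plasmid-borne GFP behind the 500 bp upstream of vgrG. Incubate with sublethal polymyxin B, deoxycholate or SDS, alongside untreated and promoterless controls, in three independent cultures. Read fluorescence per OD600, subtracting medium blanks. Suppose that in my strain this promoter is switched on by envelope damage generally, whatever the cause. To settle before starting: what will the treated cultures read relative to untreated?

My first question is whether sublethal doses will damage anything. Serratia tolerates detergents and is intrinsically polymyxin-resistant, and some polymyxin will stick to plastic. To hide the response, though, exposure would have to leave the envelope virtually undisturbed. Envelope stress responses normally fire well below killing concentrations, and resistance lets me dose generously. Polymyxin is the likeliest to give a weak response, but all three failing seems unlikely.

What else could these reagents do? SDS can unfold proteins, but folded GFP is robust and sheltered in the cytoplasm. Deoxycholate can precipitate in acidified medium, and detergents can alter the meniscus or cause some lysis, shifting OD600. In growing cultures, I expect those effects to be small beside real induction. Medium blanks and treated promoterless cells will reveal background from the additives or cells, while the plasmid and vessels are common to all conditions.

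Given a promoter that responds to envelope damage generally, I expect polymyxin B, deoxycholate and SDS each to give higher fluorescence per OD600 than untreated cultures, by differing amounts, with promoterless controls staying near background. I would use doses that just begin to slow growth and allow time for GFP to mature.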